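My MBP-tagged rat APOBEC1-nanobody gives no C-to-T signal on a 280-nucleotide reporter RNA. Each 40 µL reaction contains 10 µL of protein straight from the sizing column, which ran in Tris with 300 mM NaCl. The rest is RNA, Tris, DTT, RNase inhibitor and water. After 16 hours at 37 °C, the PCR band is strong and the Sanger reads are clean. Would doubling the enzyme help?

Your protein makes up a quarter of the reaction, bringing in 300 × 10/40 = 75 mM NaCl. That can suppress editing below Sanger detection, and doubling the volume doubles the salt. Concentrate the stock until about 2.7 µL supplies your dose, giving roughly 20 mM. Keep the overnight incubation at 37 °C, because cooling also inhibits, and expect only around 25% conversion. Cold, salty buffer belongs in the targeting steps, when you want editing paused. Results vary among labs, so add salt back to parallel tubes to confirm your threshold.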